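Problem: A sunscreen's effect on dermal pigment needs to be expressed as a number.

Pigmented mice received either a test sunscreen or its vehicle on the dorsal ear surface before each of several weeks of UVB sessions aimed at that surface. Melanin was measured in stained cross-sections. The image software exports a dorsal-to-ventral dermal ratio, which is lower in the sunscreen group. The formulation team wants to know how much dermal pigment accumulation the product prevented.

Likely difficulty: The exported ratio cannot answer this question, because both of its terms may respond to UVB. In repeatedly irradiated C57BL/6J ears, the shaded dermis can lose melanin as the exposed dermis gains it, with little change overall. A sunscreen could therefore lower the ratio partly by preventing ventral loss, and be credited with blocking a net accumulation that never occurred.

Remedy:

1. Obtain matched, sham-irradiated mice, ideally for both vehicle and sunscreen. This is the essential step. A covered opposite ear is only a secondary control because it shares the animal's systemic exposures.
2. Stain all groups together and apply the same thresholding procedure.
3. Draw four regions per section, separating epidermis from dermis on either side of the cartilage.
4. Export melanin-positive area per millimeter of ear length along with area fraction. Values per length can be added together, and differences in ear thickening do not dilute them.
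5. Reduce the sections to one mean per region per mouse. For each irradiated group, let E be mean dorsal dermal melanin and S be mean ventral dermal melanin. Take E0 and S0 from its shams.
6. Calculate the dorsal change E/E0, the ventral change S/S0 and the total change (E + S)/(E0 + S0), with confidence intervals. Do likewise for the epidermis.
7. Compare these changes between vehicle and sunscreen.

Interpretation: If S/S0 is below one, even a baseline-adjusted ratio between faces is too large by the factor S0/S. Claim prevention of net dermal accumulation only if the total rises with vehicle and rises less with sunscreen. Opposite shifts with a stable total indicate altered distribution. If shams are unavailable, report only that the product reduced asymmetry.

Limits: Shaded-face loss is documented by a single laboratory and may depend on strain and dose. Check S/S0 in your vehicle group to see whether it applies.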